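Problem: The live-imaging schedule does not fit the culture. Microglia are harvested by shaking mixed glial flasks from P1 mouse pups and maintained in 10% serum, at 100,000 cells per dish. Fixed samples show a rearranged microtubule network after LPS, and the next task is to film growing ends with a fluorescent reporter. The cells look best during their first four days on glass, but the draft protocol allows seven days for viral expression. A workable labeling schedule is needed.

Concluding that AAV is too slow, and switching to mRNA or a specialized capsid, would discard a simple option. The seven-day allowance comes from generalizations about microglia and single-stranded vectors. With the standard capsid AAV-DJ, these cultures express in one to two days.

1. Obtain single-stranded AAV-DJ carrying a CBh promoter and a plus-tip-binding peptide fused to eGFP. The capsid choice is what makes the short schedule practical.
2. Seed on collagen IV-coated glass in DMEM supplemented with 10% FBS and 10 ng/mL CSF-1. Transduce early enough to complete all work within four days.
3. Apply 5 × 10^4 vector genomes per cell, using volume = cells × MOI ÷ titer. For 100,000 cells and a stock of 2 × 10^12 genomes/mL, add 2.5 µL.
4. Film two days afterward. Weak, homogeneous fluorescence is the desired outcome, so do not add virus just to brighten it.
5. For every new lot, also try threefold lower and higher doses. Count fluorescent cells and adopt the lowest dose yielding separate, trackable comets in five-minute recordings.
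6. Measure Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS-treated cells. Expect no detectable induction from virus alone, although this panel cannot rule out subtler changes such as interferon responses.
7. Verify that labeled cells still react. With 5 µg/mL LPS, growth should turn more outward within roughly an hour, and track counts should be highest around four hours.

Support for this procedure comes from a single laboratory, and experience elsewhere is mixed, so complete steps 5 to 7 before committing valuable cultures. The best capsid, optimal dose and exact fraction transduced remain unsettled. Consider mRNA or specialized capsids if the pilot fails, or for adult, human or serum-free cultures, slices or living animals.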